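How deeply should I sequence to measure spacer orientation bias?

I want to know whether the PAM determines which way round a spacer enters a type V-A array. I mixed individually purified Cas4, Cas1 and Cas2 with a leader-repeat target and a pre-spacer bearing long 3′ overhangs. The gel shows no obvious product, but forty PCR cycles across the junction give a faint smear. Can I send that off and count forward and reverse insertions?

Those counts could describe PCR artefacts or rare side products, and you would mistake them for PAM-directed orientation. Your reaction probably never got past trimming. When type V-A proteins are purified apart and added together, Cas1 can shut down Cas4, the opposite of its role in some type I systems. Extra reads cannot fix that. Get a visible product by letting Cas4 go first.

1. Set up about 10 nM 5′-labelled pre-spacer, with the PAM complement in its overhangs, in 20 mM HEPES pH 7.5, 25 mM KCl, 10 mM MgCl₂, 1 mM DTT, 10% DMSO and 0.01% Tween 20. Cas4 needs that DTT.
2. Withhold Cas1 and Cas2 while about 5 µM Cas4 trims for 30 minutes at 18 °C. Stay in the micromolar range, but vary amount and duration to find where shortened DNA accumulates without disappearing. The best full-site substrates span 27–29 nucleotides with overhangs of 4–6, and fewer than 3 fails.
3. Now bring in Cas1 at 1 µM, Cas2 at 5–10 µM and a hairpin target at 150 nM. Allow 30 minutes at 30 °C.
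4. Add EDTA and proteinase K, then identify half-site and full-site bands on denaturing PAGE.
5. Load all-at-once and minus-Cas4 samples too. Use pre-trimmed DNA without Cas4 to prove the integrase works, Cas4 with and without Cas1 to check inhibition, and an active-site mutant to rule out contaminants.
6. Sequence junctions from reactions with real bands, scoring PAM removal as well as direction.

The order effect has only qualitative support from a single system, so your side-by-side lanes matter. If your Cas4 turns out to require Cas1, keep them together. Also, the products of Cas4 pretreatment are uncharacterised and may not have the orientation found in cells. Repeat with a co-expressed, co-purified complex, the other route to integration, before drawing biological conclusions.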